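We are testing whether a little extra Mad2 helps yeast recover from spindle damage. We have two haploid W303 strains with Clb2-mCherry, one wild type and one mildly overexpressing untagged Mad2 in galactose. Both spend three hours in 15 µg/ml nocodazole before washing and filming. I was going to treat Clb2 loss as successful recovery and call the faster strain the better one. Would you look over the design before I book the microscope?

Ranking by speed could favour the strain that makes more mistakes. Clb2 loss reveals active APC/C, whether or not attachment is complete. After this washout, slippage is likely to account for over half of complete wild-type exits. Mild Mad2 overexpression tends to delay exit while reducing missegregation, so your slower strain may recover more accurately.

First establish how your wild type exits.

1. Introduce Mad2-GFP and image it alongside Clb2-mCherry from G1, using around eleven Mad2 sections separated by 0.3 µm.
2. Determine degradation onset as the start of a sustained drop in smoothed Clb2, after removing background and averaging mother and bud together.
3. Keep separate counts of cells that never exit and cells that degrade partially, meaning that less than half the signal goes within 90 minutes.
4. Pass deconvolved, maximum-projected Mad2 images through a Laplacian-of-Gaussian filter, and use the brightest value per cell as an index.
5. Call Mad2 localized when that index exceeds 1.1 times the greatest value in G1. Confirm that modest changes to this factor leave your conclusion intact.
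6. Classify cells with localized Mad2 at degradation onset as slipping, and those without it as satisfied. Everything depends on scoring at that moment, since both kinds can go on to divide.

Then compare the strains by chromosome segregation. Excess untagged Mad2 hides the GFP focus, so the overexpressing cells would look falsely satisfied. Mark one chromosome fluorescently in each strain, watch nuclear division, and measure the missegregation frequency p. If the 16 chromosomes err equally and independently, 1 − (1 − p)^16 estimates the share of cells with at least one error. A hypothetical p of 0.05 would give about 56%.

In wild type, an estimate close to the slippage fraction supports your Mad2 scoring, which is an indirect measure of attachment. It does not show that the same cells are involved. Proportions may shift with your conditions, so report your own error rates, exit times and arrested fractions together.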